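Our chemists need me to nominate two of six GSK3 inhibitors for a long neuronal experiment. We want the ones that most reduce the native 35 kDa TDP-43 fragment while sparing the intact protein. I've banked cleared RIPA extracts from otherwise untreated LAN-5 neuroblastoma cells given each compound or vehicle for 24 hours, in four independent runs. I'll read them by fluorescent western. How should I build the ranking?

Your ranking depends on seeing the fragment at baseline, so build the assay around Abcam ab57105. The customary Proteintech 10782-2-AP has an immunogen that overlaps the fragment, yet may pick up only intact protein in unstressed cells. A compound that cuts the fragment by more than half could then tie with an inactive one.

First compare the two antibodies on vehicle extract, because findings elsewhere are mixed and lots may differ. Continue only if the fragment would still be quantifiable after a large decrease. Otherwise your best compounds will all disappear into background.

Use 4–12% gels with vehicle on each, wet transfer to PVDF, ab57105 at 1:1,000 overnight at 4°C, and near-infrared anti-mouse detection. Measure each band unsaturated, free of spillover and corrected for local background.

Score each compound as 1 − (treated fragment/loading control ÷ vehicle fragment/loading control). Nominate the two with the highest consistent scores, provided fragment/full-length agrees and full-length/loading control stays near vehicle. Describe them as lowering soluble fragment, since aggregation or faster clearance could look the same as reduced cleavage.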